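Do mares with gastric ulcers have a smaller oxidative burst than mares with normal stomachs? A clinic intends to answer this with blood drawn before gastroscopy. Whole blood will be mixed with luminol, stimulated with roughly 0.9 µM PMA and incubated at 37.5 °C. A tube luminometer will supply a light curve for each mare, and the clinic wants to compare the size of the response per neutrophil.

Light intensity tracks ongoing oxidant production, so measured output is A(T) = ∫₀ᵀ L(t) dt, where L is intensity and T is the stopping time. Everything emitted after T is lost. Horse blood treated this way crests around 50–60 minutes. Setting T = 30, which suits mammals cresting at 10–15 minutes, thus omits most of the response and penalizes slower mares. To include the crest and some decline, set T ≥ 90 minutes, sampling at five-minute intervals. Because this timing is not firmly established, check several mares first and increase T if their signals have not started dropping.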